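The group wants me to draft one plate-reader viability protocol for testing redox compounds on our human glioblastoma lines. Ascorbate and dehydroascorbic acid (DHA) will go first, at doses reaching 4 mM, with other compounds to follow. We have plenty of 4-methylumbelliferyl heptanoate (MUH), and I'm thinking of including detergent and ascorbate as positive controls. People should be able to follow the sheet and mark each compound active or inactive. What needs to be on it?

A quick MUH-only run would put DHA in the inactive column, and that would be wrong. In these cells, a day at 4 mM leaves fluorescence nearly where it started, yet sulforhodamine B (SRB) staining of the very same wells is lower by anything up to about half.

My controls wouldn't warn anyone. Detergent and ascorbate show that MUH sees a near-total kill, which says little about a partial loss. Tight replicates would only make the wrong answer look convincing. So it's the flat curves that need confirming, and I must build SRB in from the start. I'll write the steps like this:

1. Treat for 24 or 48 hours, keeping untreated wells on each plate.
2. Wash with phosphate-buffered saline (PBS), and add 100 µg/mL MUH made up in medium free of serum and phenol red.
3. Leave for one hour at 37 °C, then take the 460 nm fluorescence reading.
4. Go straight to two cold PBS washes and fix with 10% trichloroacetic acid at 4 °C for 30 minutes.
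5. Carry out standard SRB staining on that plate.
6. Divide each readout by its own untreated mean, multiply by 100, and compare them, starting at the highest dose.
7. Report both. If MUH is flat and SRB is down by more than replicate scatter, conclude from SRB.

Could people just treat for longer and skip the stain? No, because at 48 hours the DHA effect is plainer by SRB and MUH still hardly responds.

I'll label the SRB column "attached protein", as it can't tell dead cells from detached or slower-growing ones. It also isn't established whether our later compounds will show the same gap, so their flat curves get stained too.

Someone checking only for strong ascorbate toxicity can stop at step 3. Nobody marks a compound inactive without finishing all seven.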